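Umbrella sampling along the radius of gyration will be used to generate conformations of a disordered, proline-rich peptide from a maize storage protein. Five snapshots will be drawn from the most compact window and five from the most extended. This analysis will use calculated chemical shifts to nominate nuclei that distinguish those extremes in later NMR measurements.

Conventionally, DFT would include nearby waters, which improves amide proton shifts but eliminates most separation at this sampling level. We will therefore apply PPM first, followed where needed by DFT using only COSMO continuum (dielectric 78.4). Because outcomes vary by laboratory, several prespecified residues will first undergo DFT on identical snapshots with and without waters within 4 Å. Waters will be retained where useful separation is maintained. All nuclei will be eligible, irrespective of type, and those whose between-state gap divided by pooled standard deviation exceeds 3.29 will be nominated.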